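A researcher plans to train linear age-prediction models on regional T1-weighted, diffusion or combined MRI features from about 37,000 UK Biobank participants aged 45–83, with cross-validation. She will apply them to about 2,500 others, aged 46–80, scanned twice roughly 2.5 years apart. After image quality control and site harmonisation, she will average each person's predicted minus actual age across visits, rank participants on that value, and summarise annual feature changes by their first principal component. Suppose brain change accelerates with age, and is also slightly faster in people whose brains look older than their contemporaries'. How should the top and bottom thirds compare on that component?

The comparison depends on whether the thirds differ in anything besides how old their brains look. An imperfect regression shrinks predictions towards the training mean, giving younger people positive gaps and older people negative ones. Averaging visits does not cancel this bias, because it recurs at both scans. Cross-validation and site harmonisation also leave it intact.

As a rough estimate, a model explaining 55–75% of age variance produces gaps correlating with age at −0.5 to −0.7. With an age standard deviation near 7.5 years, the top third would be about 8–11 years younger than the bottom third. Since change accelerates with age, that difference favours faster change in the bottom third. The top third does contain brains that look old for their age, but that effect is stipulated to be slight and would have to outweigh about a decade of acceleration.

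With the component oriented so that higher means faster ageing, the top third will therefore most likely score lower, misleadingly suggesting that older-looking brains change more slowly. The distortion should be greatest for the least accurate model, while weak acceleration could leave a near-null difference. Regressing age out of the gap before ranking, and adjusting the comparison for age with nonlinear terms, should reveal the slightly faster change in the top third.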